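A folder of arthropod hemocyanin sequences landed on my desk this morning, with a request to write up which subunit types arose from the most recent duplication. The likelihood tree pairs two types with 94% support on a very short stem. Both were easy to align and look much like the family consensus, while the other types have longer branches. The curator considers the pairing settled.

Resembling the consensus may just mean that both changed little. Their real sisters could have been pulled toward other fast types, leaving a well-supported group of leftovers. To check without trusting the tree, I will score private substitutions at conserved positions and count where 100 random sequences land when added individually under parsimony. Then I will strip out branches attracting at least 5% and rescore, around four times, to uncover moderately fast types. Should these two remain least diverged, I must call the duplication order unresolved. A pairing that cuts across the ranking earns provisional acceptance after routine checks.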